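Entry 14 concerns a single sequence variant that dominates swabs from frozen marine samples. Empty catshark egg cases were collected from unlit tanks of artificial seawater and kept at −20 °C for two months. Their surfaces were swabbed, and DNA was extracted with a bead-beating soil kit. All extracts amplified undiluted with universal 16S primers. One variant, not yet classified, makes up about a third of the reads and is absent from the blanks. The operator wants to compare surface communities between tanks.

Writing this variant off as host chloroplast DNA would probably discard an abundant bacterium and distort every remaining proportion.

That suspicion belongs with seaweed. There, a swab breaks surface cells full of chloroplasts, whose 16S genes amplify with universal primers, and bead-beating kits can increase the carryover. The remedy is to shake the tissue in buffer with a detergent–enzyme mix, clear the debris at low speed and extract the pelleted bacteria without beads.

An egg case, however, is a collagen-rich animal product with no chloroplasts, and unlit tanks do not support a photosynthetic film. The extracts also amplify undiluted, so nothing points to a need for further purification. Keep the swab data and the soil kit, and proceed normally.

1. Remove chimeras and classify the variants against a 16S reference database.
2. Apply your routine filters for contaminants and nontarget sequences, retaining the dominant variant if it is bacterial.
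3. Account for differences in sequencing depth and compare the communities, checking whether cases from the same tank resemble one another.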